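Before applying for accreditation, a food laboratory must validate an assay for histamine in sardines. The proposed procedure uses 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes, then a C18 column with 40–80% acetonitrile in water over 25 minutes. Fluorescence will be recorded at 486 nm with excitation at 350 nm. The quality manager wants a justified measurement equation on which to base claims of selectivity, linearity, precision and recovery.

The usual equation, A = kc, assigns one peak to the analyte and treats the rest as foreign. Here that assignment is wrong, because fully labelled histamine produces three peaks across about eight minutes, all with the same doubly labelled mass.

Let c be the histamine concentration, fᵢ the fraction in peak i, and rᵢ its response factor. Each area is Aᵢ = rᵢfᵢc, so their sum is

S = (r₁f₁ + r₂f₂ + r₃f₃)c.

If the fractions stay constant, either S or one peak will serve. If the response factors are equal, S is unaffected by redistribution. If responses differ and fractions vary, S could be biased. In practice S is linear with concentration, but whether it improves on one peak is unsettled. The validation follows from this.

1. Identify the terms. Run each amine separately, including two histamine concentrations and a reagent blank, over the complete gradient. Accept peaks that scale with histamine, are absent from the blank and show [M+H]+ at m/z 640–641.

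2. Keep cadaverine out of A₃. Its single peak precedes the last histamine peak by around half a minute, so seek a resolution of 1.5 or more.

3. Calculate S for standards and samples. Test linearity and injection precision, for which about 4% RSD is reasonable. Confirm that each Aᵢ/S is similar in standards and spiked sardine.

4. Determine the slope in the fish itself. Fish matrix changes it, and a 1,7-diaminoheptane internal standard does not cancel the change. Add known concentrations x to equal portions, fit the blank-corrected sums to S = a + bx, and calculate c = a/b, allowing for dilution.

5. Measure recovery. For sea bass, expect roughly 40% against pure standards and two-thirds by standard addition, the latter relative to that fish's own spiked curve. The gain in sardines is unknown.

Base the validation on S with standard addition, and claim only the recovery measured in sardines.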